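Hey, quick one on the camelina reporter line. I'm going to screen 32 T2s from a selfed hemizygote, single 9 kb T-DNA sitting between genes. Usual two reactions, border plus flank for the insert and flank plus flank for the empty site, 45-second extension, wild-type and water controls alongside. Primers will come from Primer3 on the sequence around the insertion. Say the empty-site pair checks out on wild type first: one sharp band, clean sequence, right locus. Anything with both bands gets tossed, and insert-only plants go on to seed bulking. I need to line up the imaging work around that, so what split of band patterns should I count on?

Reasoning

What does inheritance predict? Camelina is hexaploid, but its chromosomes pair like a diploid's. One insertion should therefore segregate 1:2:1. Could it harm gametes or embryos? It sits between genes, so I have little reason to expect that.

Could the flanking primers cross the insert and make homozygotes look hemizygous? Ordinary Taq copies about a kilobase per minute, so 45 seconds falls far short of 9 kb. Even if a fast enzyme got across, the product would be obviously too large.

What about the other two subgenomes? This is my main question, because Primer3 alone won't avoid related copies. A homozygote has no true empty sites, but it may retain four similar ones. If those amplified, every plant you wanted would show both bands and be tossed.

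Does your wild-type check answer that? It shows which template wins when the true site is present. Suppose primer mismatches put a related copy a hundredfold behind. It would be invisible in the wild-type trace, because the true product takes the reaction to its plateau first. Yet a hundredfold is only about seven cycles. In a homozygote, with no amplifiable true site competing, an ordinary PCR could make up that gap and give a band of the same size.

What would that cost you? You could see roughly 24 plants with both bands, 8 with only the empty-site band and none with only the insert. You would throw out about eight good homozygotes, perhaps decide that the reporter is lethal when homozygous, and lose a generation. Both controls would look perfect throughout.

How can you tell them apart? Sequence the empty-site band from the two-band plants before discarding any, and compare it with all three subgenomes. Hemizygotes should give the target sequence, and probable homozygotes a related copy. Only if every carrier gives the target would I suspect the insertion itself, since a third of carriers should be homozygous.

So don't count on any insert-only lanes. Expect about eight true homozygotes, keep every carrier, and allow a round of sequencing before seed bulking and imaging.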